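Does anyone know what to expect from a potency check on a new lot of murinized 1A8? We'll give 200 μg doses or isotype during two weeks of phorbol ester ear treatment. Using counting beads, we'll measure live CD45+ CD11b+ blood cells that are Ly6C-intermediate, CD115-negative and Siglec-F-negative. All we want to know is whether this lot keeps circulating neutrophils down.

Best answer: Epitope masking can fake a depletion, but your gate doesn't use Ly6G.

You are following only the targeted population, which can mislead when another expands unnoticed. With this antibody, monocytes can rise in blood and skin, and no one knows why. That confuses an experiment whenever the outcome, such as ear thickness, is something both cell types could affect.

Your outcome is simply neutrophils per microliter. Monocytes may well increase, but they are CD115-positive and fall outside your gate, and a bead-based count doesn't depend on how many other leukocytes are present. They can't change your verdict on the lot.

Run it as planned. An active lot should bring the count close to zero and hold it far below the isotype group through the two weeks.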